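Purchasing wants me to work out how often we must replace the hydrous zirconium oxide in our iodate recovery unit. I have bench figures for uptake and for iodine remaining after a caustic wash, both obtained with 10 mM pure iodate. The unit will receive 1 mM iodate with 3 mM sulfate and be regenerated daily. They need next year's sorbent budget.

If I charge that residue against every cycle, I will budget for replacing beds that probably still work. Resistant iodate depends on loading conditions and largely vanishes with dilute, sulfate-bearing feed, perhaps because sulfate blocks the sites involved. I should expect smaller loads that strip almost completely.

I will cycle fresh oxide with our actual feed, stripping with 0.1 M NaOH and restoring with 0.1 M HCl, and track uptake and released over bound. Evidence covers only a few cycles, so a yearly budget requires me to extend that run.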